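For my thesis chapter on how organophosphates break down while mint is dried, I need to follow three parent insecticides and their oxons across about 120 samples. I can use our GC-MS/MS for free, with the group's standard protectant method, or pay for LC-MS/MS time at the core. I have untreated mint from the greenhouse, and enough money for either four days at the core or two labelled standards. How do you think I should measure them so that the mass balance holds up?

I'd buy the LC-MS/MS time. Oxons are prone to GC inlet losses, and two labelled standards can't reliably correct six compounds. Even with protectant, some, such as paraoxon-methyl, can read low in herbal extracts against solvent standards. Gulonolactone itself may contribute, so before using GC for oxons, check spiked mint extract with and without it.

1. Weigh each portion fresh and dried, including time-zero samples, and freeze immediately.
2. Rehydrate dried portions and extract cold with citrate-buffered QuEChERS before your booking.
3. Spend day one checking sensitivity, suppression and recovery, spiking parents and oxons separately to reveal conversion.
4. Run randomised samples over two days, calibrating in matching fresh or dried untreated mint, with a QC every ten injections. Keep day four for repeats.
5. Report moles per original portion, so water loss doesn't distort the trend.

Use the free GC for any parent that ionises poorly, such as parathion-methyl. Report any shortfall as unaccounted for, since you aren't measuring volatilisation or hydrolysis products.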